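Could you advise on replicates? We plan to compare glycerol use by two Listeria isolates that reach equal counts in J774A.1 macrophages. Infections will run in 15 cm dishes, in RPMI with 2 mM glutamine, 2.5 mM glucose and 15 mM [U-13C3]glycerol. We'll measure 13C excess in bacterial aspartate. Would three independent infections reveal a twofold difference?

Unequal growth would be the usual concern, but your isolates reach the same counts.

Before counting replicates, notice that the label reaches the bacteria only through a host that also has its staple nutrient. Such a host may largely ignore a second carbon source, cutting off whatever lives inside. Your macrophages have glucose, so both isolates could read zero and appear alike, however many dishes you ran.

In J774A.1 cells, 2.5 mM glucose is enough to erase host and bacterial labelling from glycerol while the cultures stay healthy, probably because uptake is inhibited. Grow the cells with glucose, then wash at infection and use glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Stop at about six hours, since prolonged withdrawal harms them, and check viability and counts against a glucose-fed dish. Run three such infections with your wild type first, confirm that host and bacteria are labelled, and use the scatter in aspartate to set the final number.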